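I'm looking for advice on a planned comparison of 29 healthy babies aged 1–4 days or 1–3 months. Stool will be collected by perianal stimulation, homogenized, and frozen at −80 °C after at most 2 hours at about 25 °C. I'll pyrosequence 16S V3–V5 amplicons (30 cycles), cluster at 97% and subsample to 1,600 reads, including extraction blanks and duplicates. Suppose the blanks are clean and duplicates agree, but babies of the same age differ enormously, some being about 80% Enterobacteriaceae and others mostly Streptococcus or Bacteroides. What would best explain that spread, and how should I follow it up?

Clean blanks and matching duplicates wouldn't reveal anything that happened before the stool was split, so my first suspect for a false result is the wait before freezing. Enterobacteriaceae can grow in air at room temperature. However, taking them from 10% to 80% requires a 36-fold advantage, or about five doublings. In two hours at 25 °C, I would roughly expect one doubling at most, and anaerobes that die still leave amplifiable DNA. Storage could shift proportions modestly, but it wouldn't produce these very different communities.

Collection is also invisible to those controls. Perianal stimulation could add skin organisms, which matters most in scant, low-biomass meconium. Yet I would expect that to contribute mainly Staphylococcus or Corynebacterium, and it is a poor explanation for dominance by typical gut colonizers in substantial stool samples.

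Primer bias would likewise repeat faithfully in duplicates. Some V3–V5 primers under-recover Bifidobacterium, which could inflate the other groups' shares, especially in older breastfed babies. That could affect which organism I call dominant, but the same primers wouldn't turn similar communities into Streptococcus in one baby and Bacteroides in another.

I would read the spread as real variation between infants. The early gut holds few taxa, and whichever arrive first and suit the conditions can dominate, with delivery mode, feeding, antibiotic exposure and chance all contributing. A depth of 1,600 reads is ample to see differences this large. I would follow the same babies repeatedly from birth to three months, recording those exposures and exact age, and sample mothers if sources are of interest. Total 16S and Bifidobacterium qPCR would distinguish true blooms from high shares of a sparse community and check primer coverage. With 29 babies, I would treat associations with particular exposures as exploratory.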